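When prime editors are delivered as ribonucleoproteins in virus-like particles, the extra 5′ G routinely added to a guide for U6 transcription costs roughly three- to fivefold in editing at some targets. This holds for engineered prime editing guide RNAs (epegRNAs) in cultured cells. The size varies with the target, and that range rests on very few sites.

The habit, when a protospacer does not begin with G, is to prepend one, making a 21-nucleotide spacer whose first base usually mismatches the target. Avoid that default here. Where the penalty occurs, a native 20-nucleotide spacer edits better despite starting with T or A.

The cause is unsettled. The extra G might weaken binding to Cas9, or slow target opening and nicking. Alternatively, it might change how much usable guide the producer cells contain. The same design steps apply whichever is right.

1. Take the 20 nucleotides immediately upstream of the PAM, and add nothing to the 5′ end.
2. If the first base is not G, also build a version with that base replaced by G, keeping positions 2–20. On limited evidence, this recovers about as much editing as the native spacer does.
3. Check that the vector, cloning overhang or design software does not add another G.
4. Produce and concentrate particles with both designs identically and in parallel, alongside the G-extended spacer as a comparator.
5. Run a replicated dose series at matched volumes, and collect DNA for sequencing at 72 hours. Compare the fraction of aligned reads that are correctly edited and free of indels, at doses below saturation.

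If every design edits poorly, transfect separate wells of recipient cells with guide plasmid or editor plasmid 24 hours before adding particles, and compare with particles alone. Rescue by only the guide shows that guide supply is limiting, though not whether loading, delivery or lifetime is at fault.

The penalty is known for a mismatched extra G, in particles that recruit the guide through an MS2 hairpin. It isn't established whether it carries over to primary cells and animals, or to other delivery methods such as plasmid transfection, or whether native spacers starting with C do as well. Compare the spacers in those cases too.

Default to the native 20-nucleotide spacer, test the version with its first base replaced by G beside it, and use whichever edits your target better. Keep the extra G only if it wins the comparison by more than the scatter between replicates.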